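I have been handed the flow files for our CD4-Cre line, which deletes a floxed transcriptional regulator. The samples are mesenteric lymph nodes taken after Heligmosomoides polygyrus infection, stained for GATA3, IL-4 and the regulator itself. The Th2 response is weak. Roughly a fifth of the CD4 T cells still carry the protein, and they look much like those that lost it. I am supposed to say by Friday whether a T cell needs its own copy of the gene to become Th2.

What would those protein-positive cells need in order to respond? They would need IL-4, much of it from neighboring T cells, and most of those are mutant. Both groups could therefore fail even if the requirement is intrinsic. I will first compare the escapers with cells from infected control mice. If they fall short, Friday's answer is "inconclusive."

To decide, I need mutant cells among responding neighbors. I will reconstitute irradiated CD45.1 hosts with equal parts CD45.1/CD45.2 control and CD45.2 mutant marrow, then wait at least eight weeks before infection. That lifts the gene-sufficient fraction to 1 − 0.5 × 0.8, or 60%.

I will exclude host cells, identify deleted cells by protein staining, and compare GATA3+ IL-4+ frequencies between donors, paired by mouse. Mutants lagging beside robust controls would mean an intrinsic defect. Two normal responses would point to the environment. If both fail, I need less mutant marrow.

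The evidence behind this reasoning is thin, and IL-4 shortage is only inferred. I should also genotype sorted escapers to check that they really are undeleted.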